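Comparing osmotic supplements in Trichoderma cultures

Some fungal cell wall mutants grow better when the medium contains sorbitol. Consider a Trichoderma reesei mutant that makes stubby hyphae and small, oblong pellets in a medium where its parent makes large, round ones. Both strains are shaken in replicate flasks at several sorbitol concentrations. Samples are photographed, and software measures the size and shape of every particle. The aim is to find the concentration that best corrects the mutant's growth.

Picture a rubber band stretched around a pellet's silhouette. Solidity is the fraction of the enclosed space that the pellet fills. A few tufts of recovered hyphae push the band outward, so a healthier pellet can have lower solidity than a uniformly stunted one.

This undermines the customary morphology number, roughly (solidity/aspect ratio)^1.5. If recovery reduces both terms by a tenth, the score does not move.

Instead, graph each measurement against sorbitol concentration. Order the treatments by how nearly they match the parent, in the same medium, on three things: diameter, aspect ratio and the percentage of fungal area in pellets. Treat flasks as replicates, keep mats out of the pellet class, and state where the three disagree.

Before penalising any fall in solidity, put those pellets under the microscope. Intact projecting hyphae suggest recovery, whereas burst tips suggest injury and misplaced outlines call for new segmentation. Count solidity only if it visibly follows recovery.

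This behaviour is described from one Aspergillus niger gene. In Trichoderma, confirm your order by measuring young hyphae on agar for length and length per branch.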